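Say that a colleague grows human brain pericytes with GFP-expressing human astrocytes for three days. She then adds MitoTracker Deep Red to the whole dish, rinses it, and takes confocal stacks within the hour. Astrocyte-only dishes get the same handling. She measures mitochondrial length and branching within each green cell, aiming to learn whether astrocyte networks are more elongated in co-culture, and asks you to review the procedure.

Her procedure suits her question. These cells and this dye do cause trouble when pericytes are stained separately and mixed with unstained astrocytes soon afterward. In that design, far-red signal in an astrocyte is taken as evidence of a donated mitochondrion, and passively acquired dye can give the same appearance. Such donors need about 24 hours in dye-free medium before mixing.

Here, she adds the dye to the whole dish at the end. Every cell is meant to take it up, and she draws no conclusion about where any mitochondrion originated. GFP tells her which cells are astrocytes, while MitoTracker simply outlines the networks within them. Any dye that moves from a pericyte to an astrocyte enters a cell that she has already stained on purpose, so it cannot lead to a mistaken claim of transfer.

She should stain, rinse and image within the hour as planned, then compare length and branching between the co-cultured astrocytes and those grown alone.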